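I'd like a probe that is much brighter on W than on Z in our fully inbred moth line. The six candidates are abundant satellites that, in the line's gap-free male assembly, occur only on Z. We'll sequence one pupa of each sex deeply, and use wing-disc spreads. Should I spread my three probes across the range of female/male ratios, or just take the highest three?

Judging one chromosome by a count from the entire animal goes wrong when copies elsewhere contribute. Autosomal arrays can then conceal W enrichment or, by differing between individuals, imitate it. Your candidates have no such arrays, though, and in a fully inbred line both pupae should have the assembly's autosomes. You also want a difference in brightness, so the ratio's indifference to position costs you nothing.

The normalized ratio reduces to (Z + W)/2Z, which rises directly with the contrast you're after. A value of 3, for instance, implies five times as much on W as on Z. Order the highest three.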